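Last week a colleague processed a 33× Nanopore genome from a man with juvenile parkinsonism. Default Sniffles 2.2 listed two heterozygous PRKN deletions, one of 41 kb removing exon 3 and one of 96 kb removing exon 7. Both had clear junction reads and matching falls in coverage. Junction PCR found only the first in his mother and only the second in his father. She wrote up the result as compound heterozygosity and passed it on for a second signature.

I agree with her interpretation and would sign it. The concern with default Sniffles arises when a recessive gene yields just one pathogenic variant. Its coverage filter for events longer than 50 kb can drop a true deletion on the other chromosome, so that an affected person appears to be a carrier. Such a result needs a regional depth plot and a more permissive run before anyone assigns a genotype.

Here both alleles are accounted for. The larger deletion passed the filter, each call agrees with the reads, and one deletion came from each parent. That inheritance places them in trans, which dosage alone could not have established. Relaxing the filter has no missing allele to recover, and optical mapping would only repeat the phasing that the parents have supplied.

The write-up can proceed normally. It should give both sets of breakpoints from the sequence, name the affected exons and reference transcript, and cite the parental PCR results as the evidence for phase.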